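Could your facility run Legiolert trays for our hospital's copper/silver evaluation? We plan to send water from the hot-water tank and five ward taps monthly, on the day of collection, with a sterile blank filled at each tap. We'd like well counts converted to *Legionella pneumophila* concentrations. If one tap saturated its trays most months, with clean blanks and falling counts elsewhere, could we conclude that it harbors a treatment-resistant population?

Contamination during handling is the usual worry, but clean blanks from that same tap would make it unlikely.

Our concern is that the species name would rest entirely on one visible reaction. Whenever a second population shares an identifying trait, its abundance and behavior are credited to the first. In cultured retina, for instance, some support cells carry the marker used for nerve fibers, so their migration can pass for nerve regeneration.

Here the trait is a brown or cloudy well, which other bacteria can produce. One established in that tap would return in every sample, and its persistence would be reported as resistance in *L. pneumophila*. Blanks cannot tell you what grew.

So the conclusion wouldn't yet follow. Legiolert can give mostly false positives at one point and true ones elsewhere in the same plumbing. We propose to hold every tray, sample random positive wells of both sizes under BSL-2 containment, and run species-specific PCR before reporting. Any failure would mean testing the other positives and recalculating from those confirmed. Please send a liter per location for BCYE plates and direct qPCR as well. Negative plates and sporadic qPCR detections alongside saturated trays would suggest interference, but wouldn't prove the tap clear, so assess dosing from confirmed results at all six locations.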